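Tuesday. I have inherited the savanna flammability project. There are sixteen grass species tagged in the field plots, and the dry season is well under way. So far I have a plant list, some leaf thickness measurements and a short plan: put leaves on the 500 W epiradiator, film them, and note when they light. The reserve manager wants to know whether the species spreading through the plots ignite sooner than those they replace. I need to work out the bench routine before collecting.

The plan's weak point is putting leaves on the disc. Blades this fine can flame as they land, so I would be timing my own hand. Extra plants or a faster camera would hardly help. I need less heating before anything else.

I'll mount 2-mm wire mesh about 1 cm above the disc and put a thermocouple at the bare mesh, aiming for 370–400 °C with a steady vertical airflow of 0.1 m/s. That should give me delays of around 1–4 s. The evidence for these settings, and for the trouble with contact, is thin, so I'll try spare leaves in both positions.

Each portion will be 0.2 g, cut to 2 cm. Less might never light, and more could make pile depth matter.

Then I'll pilot the extremes. My finest, driest leaves must take clearly longer to ignite than I take to load them, over many frames, and my thickest, wettest must still flame. Immediate flames mean moving the mesh up, while mere smouldering means moving it down. After that it stays put. The pilot variance will tell me how many plants I need.

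Filming at 25 frames per second should do. I'll count frames from placement to first flame and divide by 25.

A slow species might just be greener, so I'll split each plant's leaves. Half stay sealed and get tested within 48 hours, and half dry at 70 °C for at least 48 hours before testing. Moisture content is (fresh mass − dry mass)/dry mass, and fresh delay minus dry delay gives its effect.

Before reporting, I'll check that times aren't bunched at my timing limit. Published values are comparable only if position, temperature and ignition source match. I must also tell the manager that an overall species difference doesn't establish a strict ranking, and that learning how tussocks burn takes whole-plant burns.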